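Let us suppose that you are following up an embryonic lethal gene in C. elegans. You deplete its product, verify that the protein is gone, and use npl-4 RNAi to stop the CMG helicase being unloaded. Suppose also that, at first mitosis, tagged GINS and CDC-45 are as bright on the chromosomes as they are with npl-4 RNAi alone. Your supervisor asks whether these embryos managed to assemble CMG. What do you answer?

You answer yes, and I want you to see why you are entitled to.

There is a time to distrust this assay, and it comes when the mitotic chromosomes are dark. An embryo that never built CMG looks like that, but so can an embryo short of SLD-2, a protein that switches the helicase on after GINS and CDC-45 have been recruited. Faced with dark chromosomes, you would have to film from the end of meiosis II to learn whether GINS had come and gone.

Now look at what we supposed. Both proteins are sitting on the mitotic chromosomes at control brightness. There is no missing signal to explain, and blocking removal can only preserve a helicase that was built in the first place. You have also checked that the depletion worked.

Whether replication then ran at its normal pace is a separate question, and your supervisor did not ask it. So quantify the mitotic images against the control in the ordinary way, and report that CMG assembled in the depleted embryos.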